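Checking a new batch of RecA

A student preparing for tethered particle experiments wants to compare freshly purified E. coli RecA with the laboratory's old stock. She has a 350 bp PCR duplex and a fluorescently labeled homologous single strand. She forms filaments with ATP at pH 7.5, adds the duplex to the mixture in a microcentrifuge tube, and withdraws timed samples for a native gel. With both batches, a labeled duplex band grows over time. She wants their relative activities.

Target ends become a concern when a short duplex is fixed to a surface and exchange is followed through force-free bead capture. Blunt targets perform poorly there at pH 7.5, which is why they are given single-stranded tails. This student's DNA reacts free in solution, where blunt duplexes do undergo exchange. She can keep her substrate and buffer and analyze the gel in the ordinary way.

Each sample should be stopped and deproteinized with SDS and proteinase K before loading. For every lane, she subtracts the local background and divides the fluorescence in the duplex band by the total labeled DNA signal. A reaction without RecA shows how much label enters the duplex spontaneously, and that fraction is subtracted at each time point.

She then plots the corrected fraction against time and fits the early, approximately linear portion. The slope for the new batch divided by the slope for the old one gives their relative activity under these conditions. Protein concentration, DNA concentrations and temperature must match, and independent repeats supply the uncertainty.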